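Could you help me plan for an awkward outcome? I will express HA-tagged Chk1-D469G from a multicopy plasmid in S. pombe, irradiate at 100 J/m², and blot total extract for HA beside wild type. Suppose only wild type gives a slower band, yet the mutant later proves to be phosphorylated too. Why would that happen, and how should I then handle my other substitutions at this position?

Multicopy D469G does exactly that. Its phosphorylated form is probably too scarce to see, though it might instead run too close to the heavy unshifted band.

For every nonshifting substitution, immunoprecipitate Chk1 from 10 mg of extract containing phosphatase inhibitors, with and without UV, alongside wild type and S345A. Blot for phospho-S345 and HA. Count even a faint band if it is reproducible, UV-induced and absent from S345A. When a lane stays empty despite comparable recovery and a strong wild-type signal, write "no detectable S345 phosphorylation."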